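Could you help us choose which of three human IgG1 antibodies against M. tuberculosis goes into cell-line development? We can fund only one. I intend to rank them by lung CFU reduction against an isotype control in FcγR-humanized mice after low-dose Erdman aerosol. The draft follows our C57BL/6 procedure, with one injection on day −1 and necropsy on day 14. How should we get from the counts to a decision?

The usual approach is to keep the C57BL/6 necropsy date, but that could blur your ranking. Even untreated, humanized mice can have lower lung burdens at two weeks, catching up by about four. If controls are low, a strong antibody and a middling one may both push counts below detection and appear tied. I would proceed as follows.

1. Settle the harvest date first. If you have spare animals, infect untreated humanized and wild-type mice in one aerosol run. Harvest seven or eight per strain on each of days 14, 21 and 28. Pick the first date when humanized burdens are near wild-type levels and comfortably detectable. Otherwise, use day 21.

2. Dose twice to sustain exposure. Collect baseline serum, then give each candidate or the isotype at 50 μg intraperitoneally on days −1 and 10. Anti-human IgG takes roughly four to five weeks to rise, so it is little reason to stop at two.

3. Power the experiment for differences between candidates. Each group needs about 16 × (SD/difference)² mice, in log10 CFU, using the humanized line's SD. Assuming an SD of 0.4, resolving half a log takes about 11 per group, before allowing for multiple comparisons. Balance the sexes.

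4. Check the run before ranking. Controls must sit far enough above the detection limit to reveal the reductions you expect. Also compare anti-human titers at necropsy with baseline.

5. Rank on mean lung log10 reduction, with confidence intervals for the differences between candidates. Treat undetectable counts as left-censored in a Tobit model. Keep spleens secondary, because they may still yield nothing at three weeks. If the leaders cannot be separated, retest them before committing funds.

Day 21 is a reasonable default from a single laboratory and has not been shown to be optimal. Colony effects remain possible, which is why the untreated time course is worth having.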